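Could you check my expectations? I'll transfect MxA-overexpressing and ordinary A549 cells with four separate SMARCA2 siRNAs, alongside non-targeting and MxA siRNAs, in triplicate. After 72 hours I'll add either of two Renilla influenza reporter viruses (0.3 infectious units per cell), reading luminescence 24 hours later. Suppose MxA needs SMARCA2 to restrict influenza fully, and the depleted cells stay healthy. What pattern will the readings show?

Renilla reports viral gene expression from a modified virus, so it is worth asking whether it will follow the restriction you care about. It could miss an effect confined to assembly or release, but MxA acts earlier, on incoming nucleoprotein complexes and viral RNA synthesis, both upstream of luciferase production. Its target is the viral nucleoprotein, which the reporter viruses still depend on. A general effect of SMARCA2 depletion on Renilla would also appear in your ordinary A549 cells. The readout therefore suits this question.

With non-targeting siRNA, the MxA-overexpressing cells should give much less light than ordinary cells. MxA siRNA should restore much of that signal, depending on how thoroughly the protein is depleted. Effective SMARCA2 siRNAs should also raise luminescence in the overexpressing cells, probably less than MxA siRNA does, since knockdown is incomplete and MxA may retain some activity without SMARCA2. The four siRNAs will vary in strength, but those that deplete well should agree in direction.

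Ordinary A549 cells contain little MxA without interferon stimulation, so MxA siRNA should change little there, and SMARCA2 siRNAs should have a much smaller effect, if any.

Once you normalize each line to its own non-targeting control, expect a clearly larger fold increase from SMARCA2 knockdown in the MxA cells. Both viruses should show this to the extent that MxA restricts them, with the more sensitive one having more room to rebound.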